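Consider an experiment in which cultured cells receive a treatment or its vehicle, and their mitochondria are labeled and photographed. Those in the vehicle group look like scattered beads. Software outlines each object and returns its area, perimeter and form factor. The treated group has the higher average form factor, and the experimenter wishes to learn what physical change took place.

Each outline gives F = P²/(4πA), where P is perimeter and A is area. For a circle of radius r, substitution gives F = 1. The radius cancels, so the score carries no information about size.

Now let the circle form a touching bud of radius kr. Light microscopy merges the pair into one object. Ideally, P = 2πr(1 + k) and A = πr²(1 + k²), so:

F = (1 + k)²/(1 + k²).

At k = 0.25, F is about 1.5, and equal halves give 2. Yet a round-ended rod three times as long as it is wide also gives about 1.5. Starting from beads, division and elongation can therefore produce identical increases.

They differ in size, since division leaves smaller bodies. It follows that size needs its own measurement, preferably by electron microscopy of samples fixed at the same time. Measure the maximum span of around 100–150 profiles per group across biological replicates, and compare distributions because cutting angles vary. Smaller spans support fragmentation, while longer spans with continuous tubules support elongation.

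This geometry shows that budding can raise F. Confirming that it occurred requires watching living cells.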